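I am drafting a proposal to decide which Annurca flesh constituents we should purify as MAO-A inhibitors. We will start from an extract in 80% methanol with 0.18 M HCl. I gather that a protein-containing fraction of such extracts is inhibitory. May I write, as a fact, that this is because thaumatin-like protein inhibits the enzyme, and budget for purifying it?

Assay one batch side by side before and after protein removal, confirming removal on a Coomassie gel and allowing for phenolic recovery. Crude activity alone cannot choose your target. Unchanged inhibition means protein contributes little, while a drop calls for protease treatment and phenolic analysis of the protein fraction.

You can state that this fraction inhibits MAO-A at low micromolar concentrations. The cause is less certain, because bound or co-eluting polyphenols could account for it. Write that the protein is "the likely inhibitor", and budget for these checks ahead of purification.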